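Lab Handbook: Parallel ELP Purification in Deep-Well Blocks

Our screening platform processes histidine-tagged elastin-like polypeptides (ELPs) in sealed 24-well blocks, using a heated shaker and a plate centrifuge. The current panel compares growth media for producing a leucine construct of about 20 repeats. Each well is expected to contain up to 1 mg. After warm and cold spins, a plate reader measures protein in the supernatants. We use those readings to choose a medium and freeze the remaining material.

The combination of short chains, leucine guests, and small volumes is the warning sign. Such ELPs can stay aggregated far below their assembly temperature, even though longer ones dissolve. With cold shaking alone, the richest wells may lose the most product and appear to be poor producers. Steps 2 and 4 matter most.

1. Lyse in 8 M urea and purify by metal affinity first. This can reduce the work to one thermal cycle, giving aggregates fewer chances to form.
2. Warm the block only until the protein aggregates, spin at once, and move the pellets onto ice. Waiting at room temperature can add time above the transition.
3. Resuspend in ice-cold buffer, using over 2.5 mL per milligram. Stay below 0.4 mg/mL throughout where practical, because diluting afterward may not reverse precipitation.
4. Bath sonicate the sealed block on ice before the cold spin, beginning with 30 minutes. This breaks up aggregates that would otherwise be discarded. Replace melted ice, since sonication heats the bath, and allow longer for stubborn pellets.
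5. Measure unspun samples by dynamic light scattering in a prechilled cuvette at 5 °C. Free chains are smaller than about 10 nm, while aggregates span hundreds of nanometers or more. Debris also scatters, so for crude wells, spin a sample and compare both fractions on a gel.
6. Wherever product remains insoluble, add cold buffer and repeat the sonication. Only then spin the block, so that the readings include all recoverable product.
7. Sonicate concentrated stocks on ice again after thawing, because they may already hold micron-sized aggregates.

Treat these settings as provisional. They come from one construct family without measured yields, and other laboratories have had mixed results. Confirm recovery in a few center and edge wells, and test a small portion before exceeding 1 mg/mL.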